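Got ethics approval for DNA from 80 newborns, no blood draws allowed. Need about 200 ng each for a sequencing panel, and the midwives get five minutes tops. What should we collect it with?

Use a soft cheek sponge with stabilising liquid, such as DNA Genotek's paediatric ORAcollect. It takes about a minute, stores at room temperature and usually gives comfortably more than 200 ng.

For the midwives:

- Wait at least 30 minutes after a feed, since breast milk carries maternal DNA. Just before the next feed is ideal, and avoid sampling straight after delivery.
- Wear gloves and rub gently along the lower gums and inside each cheek, about ten strokes per side.
- Put the sponge straight into the liquid, cap tightly and shake as the kit directs.
- Take a second swab as a backup, because recalling a family is much harder.

Extract the whole sample, elute in about 50 µl and quantify by Qubit, as NanoDrop overestimates at these concentrations. Some of the DNA will be bacterial, so aim for 400 ng or more and check that your sequencing provider accepts buccal DNA. Run the first five babies through extraction before ordering the remaining kits.

If money is tight, two paediatric flocked swabs placed in lysis buffer also work well, provided they reach the lab promptly. If your approval covers it, a piece of discarded umbilical cord gives far more DNA, but it needs thorough rinsing to remove maternal blood, followed by freezing.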